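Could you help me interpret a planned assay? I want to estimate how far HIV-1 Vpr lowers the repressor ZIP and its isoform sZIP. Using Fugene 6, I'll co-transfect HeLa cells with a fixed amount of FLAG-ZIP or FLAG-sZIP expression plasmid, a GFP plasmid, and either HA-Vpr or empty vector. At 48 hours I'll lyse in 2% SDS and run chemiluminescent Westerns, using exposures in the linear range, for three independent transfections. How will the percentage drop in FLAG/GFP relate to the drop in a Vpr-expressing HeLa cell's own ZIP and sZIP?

Let's follow ZIP from the plasmid to the band. The plasmids mostly enter the same cells, so untransfected cells contribute neither FLAG nor GFP and don't dilute our result. Next comes synthesis, where Vpr can alter promoter activity and arrests cells in G2. GFP should correct much of that if it shares the target's promoter, although its long life makes the correction imperfect.

Now we have protein, and the two versions part company. Native ZIP is made at a modest rate and works on chromatin with the NuRD complex. FLAG-ZIP comes from many plasmid copies, so much of it may lack partners, with different accessibility and basal turnover. At steady state, the fraction lost is the Vpr-driven removal rate divided by the total removal rate. If Vpr adds one unit to a basal rate of one, we lose 50%, but if surplus protein already turns over at four, we lose only 20%.

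Can we also overload removal? Vpr is overexpressed and can act repeatedly, but it relies on the cell's own DCAF1-containing ubiquitin ligase. Target levels only need to approach that machinery's capacity for the percentage to shrink. Transient transfection can readily give tens of times the native level, and the highest expressers dominate our band, so we can't dismiss this. Conversely, native protein could be sheltered within its complex.

At lysis, 2% SDS recovers chromatin-bound protein, so little is left behind and relocation shouldn't mimic loss. Linear exposures then faithfully measure the tagged pool.

We should therefore expect the same direction of change, but no dependable equality or conversion factor. An underestimate is my best guess, although only a test can establish that, and the bias may differ between isoforms. We should titrate each target plasmid downwards at constant Vpr and total DNA, then blot endogenous ZIP and sZIP in sorted GFP-positive cells given Vpr or empty vector without target plasmid. That last comparison gives the number you want.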